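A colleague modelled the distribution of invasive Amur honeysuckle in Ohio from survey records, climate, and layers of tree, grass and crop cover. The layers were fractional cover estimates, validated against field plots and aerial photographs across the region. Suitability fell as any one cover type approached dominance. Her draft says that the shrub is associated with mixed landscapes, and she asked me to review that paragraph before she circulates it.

Her interpretation is reasonable. Curves that decline for several contrasting classes would need a second look if the predictors were consensus scores, made by merging classified maps. Those scores partly record agreement among the maps, so a species found in badly classified places can seem to avoid every cover type. With such data, I would map each pixel's highest class score before accepting any habitat statement.

Her layers, however, estimate the fraction of ground under each cover type, and they were validated in this region. A pixel in which nothing dominates really does contain a mixture. There is no reason to run a certainty check, and she can read the response curves in the ordinary way.

I recommended that she keep the paragraph, show the three curves, and state the range of cover over which suitability is highest. She should also give the pixel size, so that readers know the scale of the mixture. Her phrase "associated with mixed landscapes" suits a correlative model, and the draft can go out.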